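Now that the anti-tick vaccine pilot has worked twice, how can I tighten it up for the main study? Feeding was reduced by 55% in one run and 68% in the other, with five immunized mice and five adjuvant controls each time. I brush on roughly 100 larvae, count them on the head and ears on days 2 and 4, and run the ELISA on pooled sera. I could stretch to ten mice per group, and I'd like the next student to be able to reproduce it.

The biggest gain will come from putting a known number of larvae on each mouse and collecting everything that feeds. Two runs at 55% and 68% are encouraging agreement, but a rough inoculum and head counts add avoidable noise and depend on who does them.

Count exactly 100 larvae into each tube beforehand, using the same age and mixed egg batches, and assign tubes at random. Apply them under a fixed period of anesthesia, then count any left over. House mice singly on wire floors over water, as your animal protocol allows, and collect repletes daily through day 6 or 7. Make repletes per larva applied your primary endpoint, with batch weight and molting success as secondary ones. Keep the day 2 and 4 counts to link back to the pilots. If grooming losses are large, a glued capsule with about 50 larvae gives better recovery, though it hides any protection that works through grooming.

Stop pooling the sera. Bleed each mouse before immunization and just before challenge, and run individual endpoint titers in duplicate, so you can spot poor responders and relate titer to protection. Aliquot your leftover positive pool as the reference for every plate.

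I'd go to ten per group, run as two blocks of five and five if handling is limiting. That gives about 80% power for a difference of 1.3 standard deviations, so check it against your pilot variation, assuming a smaller effect, say 40%, since pilots often flatter. Randomize mice, mix treatments across cages, and have someone else code them so counting is blind. Analyze with the mouse as the unit, using a beta-binomial model or similar, and fix exclusions in advance.

For the next student, write down the antigen lot and dose, adjuvant preparation, route, schedule, mouse strain, sex and age, and tick source and holding conditions. Film one infestation, then have a colleague follow the protocol unaided. Their questions will show you what's missing.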